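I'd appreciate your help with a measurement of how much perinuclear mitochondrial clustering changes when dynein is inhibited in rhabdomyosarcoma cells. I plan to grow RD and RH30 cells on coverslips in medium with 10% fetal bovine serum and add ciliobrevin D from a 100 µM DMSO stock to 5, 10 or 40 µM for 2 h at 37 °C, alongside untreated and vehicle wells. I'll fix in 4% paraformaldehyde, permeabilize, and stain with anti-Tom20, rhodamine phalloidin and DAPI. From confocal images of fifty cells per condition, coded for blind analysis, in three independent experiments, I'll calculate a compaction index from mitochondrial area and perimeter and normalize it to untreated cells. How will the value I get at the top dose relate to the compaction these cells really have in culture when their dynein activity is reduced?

If I imagine getting a reproducible but wrong number, I first suspect that the cells were dying. Ciliobrevin D can have off-target effects, but tens of micromolar for two hours is an ordinary exposure, so I wouldn't expect the compound itself to cause much death.

Working back to the dosing step, though, I find that reaching 40 µM from a 100 µM stock means 40% DMSO in the well. Even 5 and 10 µM mean 5% and 10%. Cells usually tolerate about 0.1 to 0.5%. At 40%, over 5 M, two hours at 37 °C will permeabilize membranes, disrupt the cytoskeleton and mitochondria, and kill or detach most cells. With that stock, the damage is practically certain.

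Could the controls miss it? A vehicle well at a customary 0.1% would look healthy and make the damage seem drug-specific. A matched 40% vehicle should look wrecked, though fixed remnants can still stain for Tom20 and yield a plausible index. Normalizing to untreated cells retains the whole solvent effect, and normalizing to vehicle would only compare two sets of dying cells.

So your top-dose value will bear no useful relation to compaction under reduced dynein activity. If enough cells remain, it will measure solvent injury, probably reading too compact as cells shrink and mitochondria round up, whereas dynein inhibition should tend to disperse them. I would check whether the stock really is 100 µM, then use about 20 mM, giving 0.2% DMSO at 40 µM. Match that concentration across all doses and the vehicle, and normalize to that vehicle.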